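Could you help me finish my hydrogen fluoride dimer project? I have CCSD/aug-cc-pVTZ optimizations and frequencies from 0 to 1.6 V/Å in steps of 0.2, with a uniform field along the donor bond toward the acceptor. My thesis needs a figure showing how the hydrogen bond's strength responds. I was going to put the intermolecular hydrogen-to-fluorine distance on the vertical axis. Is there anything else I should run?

Yes, you need monomers at every field, so that you can put binding energy on that axis. Across your range, the distance is likely to plateau even where the bond strengthens.

First, check that automatic reorientation was off and that you followed the linear conformer throughout, including at zero field.

Next, optimize hydrogen fluoride alone at each field, with its dipole aligned. This is the essential addition, because a zero-field reference would make ordinary dipole stabilization look like bonding.

Run CCSD(T) on both species with triple- and quadruple-zeta bases. Extrapolate the correlation energy as (64E₄ − 27E₃)/37 and add the large-basis Hartree–Fock energy. Then plot D(F) = 2E_monomer(F) − E_dimer(F), noting that it includes deformation and reorientation costs.

In a second panel, show ν(F) − ν(0) for the donor stretch, assigned from its displacements. Include the free molecule, which should itself move by roughly 80 cm⁻¹ per V/Å.

Finally, plot that shift against D. Expect a growing red shift to track binding qualitatively above about 0.5 V/Å. Near there it can suggest a gain that isn't real, so believe D. The onset is only roughly known, and your grid should help locate it.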